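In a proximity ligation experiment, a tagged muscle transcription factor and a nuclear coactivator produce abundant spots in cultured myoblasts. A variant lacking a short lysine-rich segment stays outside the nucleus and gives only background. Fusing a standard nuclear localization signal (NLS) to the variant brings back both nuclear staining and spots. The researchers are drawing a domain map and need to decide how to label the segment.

For now, label it as required for import, with its binding role unresolved. The fused NLS resembles the missing segment and might replace it in the complex, wherever it is attached. An all-alanine segment would need the same rescue.

Return to the intact factor and align the segment to the four-residue classical monopartite core. Importin relies on positions one, two and four, so change only the third, once to alanine and once more mildly. Add no NLS. Other signal classes need their tolerant positions identified first. Verify that both mutants are nuclear, then compare spots with wild type and the deletion at similar expression.

A nuclear mutant that loses spots implicates the segment beyond import, although it does not prove direct contact. Unchanged counts leave the basic positions untested.

A poorly associating nuclear paralog can supply the milder residue. Also convert each of its candidate signals into your motif and check localization. Gained association supports the conclusion, but no gain says little.

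Evidence that rescue misleads is thin and the mechanism is unproven, so confirm your result by co-immunoprecipitation.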